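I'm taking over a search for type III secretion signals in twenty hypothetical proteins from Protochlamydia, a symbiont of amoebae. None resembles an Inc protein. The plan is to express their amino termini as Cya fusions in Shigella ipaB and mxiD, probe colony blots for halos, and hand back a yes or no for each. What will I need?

My "no" entries need more than colonies. With Inc amino termini, most fusions lacking halos are still secreted by Shigella in liquid. That isn't established for other protein classes, but it is reason to check mine.

I'll grow every halo-negative fusion in both strains and immunoblot pellets and 25-fold concentrated supernatants for Cya. CRP must remain cellular, ruling out lysis, and ipaB must release IpaD. I'll count a clear share released only by ipaB, discounting traces of very abundant fusions. I'll fill in the table after those blots.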